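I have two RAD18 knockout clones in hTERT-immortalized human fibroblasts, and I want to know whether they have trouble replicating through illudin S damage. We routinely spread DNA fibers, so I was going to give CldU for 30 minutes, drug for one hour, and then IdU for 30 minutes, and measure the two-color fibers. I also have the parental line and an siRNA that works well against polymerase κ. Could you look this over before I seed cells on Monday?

Make one major change, which is to wait three hours between removing the drug and adding IdU. The effect of illudin S on replication keeps developing after washout, probably because the compound must be reduced before it can alkylate DNA. Your schedule would measure synthesis before much slowing has appeared, so a defective clone could pass for normal.

Set up the parental line, both clones and polymerase κ-depleted cells, each with drug and with vehicle. Take every dish through these steps.

1. Give 25 µM CldU for 30 minutes to record undamaged synthesis, then wash.
2. Add 50 ng/ml illudin S or vehicle for one hour.
3. Wash, and leave the cells for three hours in medium with no drug or label.
4. Give 250 µM IdU for 30 minutes.
5. Wash with cold PBS, harvest and spread as usual.

You will have to give up scoring only two-color fibers. During four unlabeled hours, forks travel, terminate and start, so even neighboring tracks may come from different forks. Catching the delayed effect is worth that loss. Measure each color separately, compare the distributions, and divide median IdU length by median CldU length for each condition.

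Check first that every vehicle ratio is near one. Then check that treatment lowers the ratio in the polymerase κ-depleted cells. This is your evidence that the drug worked, because treated parental cells may stay near one too. If those controls hold and both treated clones fall clearly below the treated parent, you have evidence of a tolerance defect.

Three hours is a working value with limited evidence behind it. Before the full experiment, try waits of zero, one and three hours on parental and depleted cells, and keep the shortest that clearly separates them. Avoid stretching the wait toward six hours, when fork collapse may begin to mix with slowing.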